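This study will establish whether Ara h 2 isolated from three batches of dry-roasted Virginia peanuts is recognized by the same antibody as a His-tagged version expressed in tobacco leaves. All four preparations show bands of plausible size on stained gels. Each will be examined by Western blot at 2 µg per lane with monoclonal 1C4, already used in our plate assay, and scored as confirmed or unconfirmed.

The pairing of 1C4 with roasted-peanut material determines sample handling, because this natural protein may go wholly undetected when unreduced. Scoring will therefore use aliquots heated in SDS buffer containing 75 mM DTT (95 °C, 10 minutes), with a 16–18 kDa doublet counting as confirmation of each peanut batch. Reductant will not be dropped on account of disulfide content, ELISA performance or the tobacco control, which should react in either state. Since supporting evidence is limited, DTT-free aliquots will be run for comparison, but blanks there will not count against identity.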